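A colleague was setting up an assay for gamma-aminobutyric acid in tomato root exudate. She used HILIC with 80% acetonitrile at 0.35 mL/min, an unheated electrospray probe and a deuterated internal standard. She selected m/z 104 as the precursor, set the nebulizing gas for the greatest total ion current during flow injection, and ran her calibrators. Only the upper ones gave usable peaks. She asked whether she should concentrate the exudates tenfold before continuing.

Before concentrating anything, she should find out which ion her tuning favored. With an unheated probe and this much acetonitrile, a small amine can appear almost entirely as [M+ACN+H]⁺, 41 units above [M+H]⁺. More nebulizing gas and faster LC flow can both drive that shift, so the greatest total current may coincide with almost no m/z 104. Her single transition would make this look like poor ionization. I recommend these steps.

1. Acquire full scans of a standard through the column at the intended flow and composition. Flow injection can exaggerate the protonated ion's share.
2. Record the absolute intensities of m/z 104 and 145 at several nebulizing gas settings and LC flows.
3. Increase the drying gas and desolvation line temperature, although this may recover only some of 104. Cutting the acetonitrile substantially would sacrifice retention.
4. If 145 still dominates, make it the first-choice precursor. If she must use 104, she should lower both flows.
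5. Choose quantifying and confirming fragments from the analyte's skeleton. The transition 145 → 104 is merely solvent loss and is less selective.
6. Monitor the deuterated standard's adduct too, and calibrate on area ratios to compensate for variable adduct formation.
7. Fix the settings. A reasonable start is 75% acetonitrile with 10 mM ammonium bicarbonate at 0.1 mL/min, nebulizing gas at 1.5 L/min, drying gas at 18 L/min and the desolvation line at 280 °C.
8. Where both precursors are measurable, compare calibration slopes, matrix factors and exudate concentrations.
9. Calibrate down to the required limit, and verify accuracy within ±20% and a CV of at most 20% there.

A severalfold lower limit is possible and might spare her the concentration step. Support for this approach comes from a different amine on one instrument model, however, so she should keep 104 if it performs better in exudate.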